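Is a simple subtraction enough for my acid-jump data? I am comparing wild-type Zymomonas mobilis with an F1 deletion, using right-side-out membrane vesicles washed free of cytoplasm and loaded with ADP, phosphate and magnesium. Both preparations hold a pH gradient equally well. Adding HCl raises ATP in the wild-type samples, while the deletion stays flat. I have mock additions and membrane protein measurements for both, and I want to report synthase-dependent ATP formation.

Subtract the deletion's mock-corrected response from the wild type's, just as you intended. Express ATP per milligram of membrane protein, and for each preparation calculate R(t) = [ATP(t) − ATP(0)]acid − [ATP(t) − ATP(0)]mock. Your result is R(wild type) − R(deletion), with uncertainty taken from independent preparations.

That subtraction becomes doubtful in starved whole cells. There, deleting F1 can also impair substrate-level ATP production, so a flat line may reflect a generally disabled metabolism. An FO deletion with working metabolism may meanwhile still respond to acid. Whole-cell work therefore calls for both deletions and a parallel glucose pulse for each strain before either is accepted as background.

Your vesicles have been washed free of cytoplasm, so neither preparation has a glycolytic pathway whose condition could differ between strains. You supplied the substrates yourself, and both membranes hold the gradient. A glucose pulse would test nothing here. Report the difference as synthase-dependent ATP formation driven by an imposed pH gradient, without extending the claim to oxidative phosphorylation in growing cultures.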